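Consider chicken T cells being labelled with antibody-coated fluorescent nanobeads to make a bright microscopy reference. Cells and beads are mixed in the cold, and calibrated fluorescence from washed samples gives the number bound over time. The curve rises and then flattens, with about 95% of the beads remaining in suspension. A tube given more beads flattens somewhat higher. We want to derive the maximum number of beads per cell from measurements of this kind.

A dose-dependent plateau suggests a limit in supply. Suppose each cell has capacity C and is offered D beads, of which a fraction f bind firmly. Loading ends near min(C, fD), so a small f can leave cells half empty amid free beads. Replacing the suspension with fresh beads for n rounds gives approximately min(C, nfD). Therefore, pellet, replenish and remeasure until loading stops increasing, and take that value as C. This model is unconfirmed, so check whether spent beads label new cells less well than equally concentrated unused ones.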